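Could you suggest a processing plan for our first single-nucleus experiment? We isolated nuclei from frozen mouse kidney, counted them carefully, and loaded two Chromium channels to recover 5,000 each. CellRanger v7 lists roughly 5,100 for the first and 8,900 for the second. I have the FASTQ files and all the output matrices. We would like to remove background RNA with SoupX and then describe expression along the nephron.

Settle which barcodes are nuclei first, especially in the second channel. Its excess may be droplets holding only free RNA. SoupX would read those as almost wholly contaminated nuclei, and could subtract several times too much from the whole library.

Plot log UMI histograms for both channels. If the first has no suspect peak, keep its calls. If the second has an extra low mode, recount it with `--force-cells=6000`, about a fifth over target. Setting `--expect-cells` would impose no limit. You want a remnant of the low mode to survive, showing that you have reached past the good nuclei, so increase the number if none does.

Cut at that channel's valley, but check provisional clusters first and spare any with markers of their own. Real nuclei can be RNA-poor, and a cap can lose them too. Recluster, supply the full raw matrix, and inspect `autoEstCont` before running `adjustCounts`.

Support for this approach is narrow, and nuclei can carry truly high background. Judge your estimate by whether it holds steady across neighbouring caps.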